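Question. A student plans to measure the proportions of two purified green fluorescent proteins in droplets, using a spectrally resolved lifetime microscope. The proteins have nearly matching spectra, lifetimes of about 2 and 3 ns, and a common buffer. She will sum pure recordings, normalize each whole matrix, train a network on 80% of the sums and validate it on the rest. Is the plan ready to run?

Model answer. The validation data are manufactured in the same way as the training data. Whenever a check depends on the thing being checked, agreement can survive a serious error. An antibody that binds a leftover protein fragment on a gene reporter, for instance, will "confirm" that reporter wherever it is expressed.

The reserved 20% is similarly circular. In dye solutions, whole-matrix normalization leaves slight spectral differences that networks probably learn, although real mixtures may not reproduce them. The same should be suspected here, so she risks reporting biased proportions with tiny error bars. Which protein would be favoured cannot be predicted.

She should amend the plan so that decay shape carries the answer. After summing concentration-corrected references, she should drop dim channels with a fixed mask and divide every remaining decay by its own peak, doing likewise for droplets. She should then compare both normalizations on droplets of known composition, and adopt one only if it recovers those proportions.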